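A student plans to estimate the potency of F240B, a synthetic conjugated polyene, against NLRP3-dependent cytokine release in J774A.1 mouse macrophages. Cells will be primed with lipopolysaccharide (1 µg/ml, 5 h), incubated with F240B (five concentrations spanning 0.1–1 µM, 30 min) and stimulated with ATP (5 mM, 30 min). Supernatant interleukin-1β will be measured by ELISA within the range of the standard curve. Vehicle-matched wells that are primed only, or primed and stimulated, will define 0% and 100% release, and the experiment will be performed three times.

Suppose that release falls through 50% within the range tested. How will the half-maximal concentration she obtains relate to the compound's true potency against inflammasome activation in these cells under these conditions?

Let's imagine that we get a clean curve, both controls behave, and the potency is still wrong. Neither control contains F240B, so the step they cannot see is something else the compound does to the cells or their cytokine.

The first candidate is killing, since fewer working macrophages could mean less interleukin-1β. To create the midpoint by itself, F240B would have to disable roughly half the cells within an hour at no more than 1 µM. That would be unusually fast and potent toxicity, and being a conjugated polyene does not make it an amphotericin-like pore former. These cells are also already loaded with precursor. Rupturing them would spill it, and potassium leakage would tend to activate NLRP3, so membrane damage need not even lower the signal. A small loss of cells would barely move the midpoint.

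Could we instead be measuring inhibition of priming? The compound arrives after five hours of lipopolysaccharide, when most of the precursor and NLRP3 have been made. Blocking further transcription for the last hour is unlikely to halve release. What changes in that window should mainly be the ATP-triggered activation and processing that we want to measure.

We should therefore expect her half-maximal concentration to be a fair estimate of the true potency under these conditions, within the precision of a five-point curve. She can report it as the IC50 for ATP-induced interleukin-1β release with a 30-minute pretreatment. Measuring lactate dehydrogenase release from primed cells given 1 µM compound without ATP would cheaply document that they stay intact.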